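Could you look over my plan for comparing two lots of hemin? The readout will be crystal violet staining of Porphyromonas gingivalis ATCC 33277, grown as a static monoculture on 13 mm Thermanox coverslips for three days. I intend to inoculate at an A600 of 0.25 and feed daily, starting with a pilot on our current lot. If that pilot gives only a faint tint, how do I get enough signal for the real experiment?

Most people would double the inoculum, reasoning that a slow grower needs a head start. With this strain alone on Thermanox, that can backfire, because heavier seeding can diminish the biofilm or stop it forming. The evidence is limited and sets no cutoff, so your 0.25 needs checking directly.

Build the check into the pilot. Wash one 48-hour culture once in phosphate-buffered saline, and use it to seed replicate coverslips at final A600 values of 0.25 and 0.01. Use pre-reduced brain heart infusion with menadione and your current hemin throughout, and include an uninoculated coverslip. The lower density will look like very little, but it produces a readily stained biofilm in three days even with feeding.

Incubate anaerobically for 72 hours, renewing about three-quarters of the medium daily. Give every coverslip the same single gentle rinse in buffered saline, stain, and subtract the uninoculated value.

If 0.25 stains clearly less, the heavy inoculum is costing you signal. In that case, try 0.01 first, and use it for both hemin lots.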